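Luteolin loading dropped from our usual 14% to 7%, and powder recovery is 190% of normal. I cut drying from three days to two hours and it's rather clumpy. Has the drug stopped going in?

The drug is almost certainly going in as usual, and your powder is just wet. Spreading the same luteolin through 1.9 times the mass turns 14% into 7.4%, almost exactly what you found. The short drying and the clumps both fit, with nearly half the weight being water or leftover solvent.

1. Weigh the whole batch, break up the clumps and spread it thinly.
2. Dry it for your usual three days, protected from light. If you freeze-dry, refreeze it thoroughly first.
3. Continue until weighings a few hours apart agree within about 1%. It should end up at roughly 53% of its present weight.
4. Grind lightly, mix and assay again, expecting 13 to 14%. Store it with desiccant.

For an answer today, dry about 50 mg to constant weight at 105 °C, or under vacuum if it holds flammable solvent, and correct your assay for the loss. Discard that portion afterwards. In the unlikely event that it loses little, check the container tare and your weighing records for extra polymer.

To save time on future batches, use a thinner layer and stop at constant weight, which may come well before three days.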